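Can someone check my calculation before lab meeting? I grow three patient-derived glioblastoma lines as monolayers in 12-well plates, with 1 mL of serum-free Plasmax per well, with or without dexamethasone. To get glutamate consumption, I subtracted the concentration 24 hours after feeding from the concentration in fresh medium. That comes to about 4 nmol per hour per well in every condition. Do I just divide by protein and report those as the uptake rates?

You would probably understate uptake about eightfold or more, and you might wrongly conclude that dexamethasone does nothing. One mL of Plasmax holds roughly 100 nmol of glutamate, and 100 divided by 24 is about 4. You have recovered the amount you supplied. Normalising it would only make wells with less protein look more active.

These astrocyte-like cells can empty the medium in around 3 hours, so each feed is a short pulse followed by some 21 hours at the assay's floor. Results vary among labs, however, and you should verify the timing in your plates.

Repeat the experiment at the same density and volume, collecting parallel wells at 0, 0.5, 1, 2, 3, 6 and 24 hours. Include medium-only wells and subtract any change in them. Fit the opening, roughly straight decline, using several points clearly above detection. If removing the last one alters the slope much, sample earlier. Multiply the µM lost per hour by your 1 mL and divide by mg of protein to obtain nmol/h/mg.

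Test dexamethasone on those early rates. For lab meeting, label your present numbers as lower bounds.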